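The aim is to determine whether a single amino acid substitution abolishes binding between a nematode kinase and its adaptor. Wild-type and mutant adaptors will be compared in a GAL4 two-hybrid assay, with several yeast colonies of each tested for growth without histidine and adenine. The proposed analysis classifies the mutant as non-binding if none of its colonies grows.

The classification rests on a few negative colonies under double selection, where some true partners respond in only 5–20% of colonies. We wouldn't yet bet that this pair does the same, but a few blanks cannot exclude it. We will patch about 100 separate colonies each of wild type, mutant and the empty-vector controls, comparing them by Fisher's exact test. If a minority responds above background, our first shot will be to compare responding fractions. Should no mutant colony respond while wild type does, we will report "not detected", with a 95% upper bound near 3%.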